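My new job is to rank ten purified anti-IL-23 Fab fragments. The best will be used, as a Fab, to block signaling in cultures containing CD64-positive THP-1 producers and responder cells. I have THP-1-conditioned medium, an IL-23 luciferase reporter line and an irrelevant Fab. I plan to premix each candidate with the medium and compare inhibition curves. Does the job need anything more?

The producers give me a moment's pause. With CD64-positive THP-1 cells in the well, a wild-type anti-IL-23 IgG1 is around 5 to 20 times more potent than its Fc-silenced equivalent, and premixing hides the difference. If I were comparing Fc formats or planning to change one, I would need matched variants in both co-culture and conditioned medium.

But that gap requires an Fc that can bind Fcγ receptors. My candidates are Fabs, and so is the final reagent. There is no Fc at any stage, and building IgG pairs would tell me about molecules we won't use. The premix assay fits the job.

1. I'll check the concentration and purity of each Fab, since a concentration error goes straight into its IC50.
2. I'll pool and aliquot the conditioned medium, then titrate it on the reporters to find a dilution giving a strong signal below saturation.
3. I'll prepare a threefold series of each Fab in duplicate, wide enough to define both plateaus.
4. Every plate will carry the irrelevant Fab, conditioned medium without Fab, and reporters without IL-23. One candidate will appear on all plates as a reference.
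5. I'll incubate the Fabs with the medium for the same length of time, add equal numbers of reporters and read luminescence at about 5 hours.
6. I'll subtract background, normalize to the wells without Fab and fit four-parameter curves, recording both IC50 and maximal inhibition.
7. I'll repeat the assay on separate days with fresh dilutions, treating differences smaller than the day-to-day scatter as ties.

I'll go ahead with the soluble ranking and choose the Fab that blocks fully with the lowest reproducible IC50.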